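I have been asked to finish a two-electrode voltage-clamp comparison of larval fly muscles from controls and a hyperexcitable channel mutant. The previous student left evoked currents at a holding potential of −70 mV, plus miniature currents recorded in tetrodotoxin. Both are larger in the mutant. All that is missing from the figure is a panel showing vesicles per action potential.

A quick division by those minis could understate mutant release. Even with giants silenced by tetrodotoxin or zero calcium, minis can remain enlarged, probably by containing several vesicles, and clamping cannot change that. I will omit the blocker and lower calcium for each genotype individually until about 80% of suprathreshold stimuli fail. From about 100 successes, I will take the first amplitude peak as one quantum and divide the working-calcium current by it, at the same holding potential. Since the explanation is unproven, I will check that further lowering leaves this peak unmoved.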